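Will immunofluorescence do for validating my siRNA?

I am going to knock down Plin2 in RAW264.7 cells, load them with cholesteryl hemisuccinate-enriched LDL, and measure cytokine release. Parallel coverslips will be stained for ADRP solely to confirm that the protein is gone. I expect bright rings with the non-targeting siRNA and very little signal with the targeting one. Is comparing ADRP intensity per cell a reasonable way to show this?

Best answer: Yes, that comparison answers your question.

ADRP staining does become a problem in these cells when the rings are used to identify or count droplets. After hemisuccinate-enriched LDL, the rings look persuasive, yet the lipid is probably stored mainly in endolysosomes, and droplets may be overcounted. Labs report differing outcomes, so someone making a droplet claim should check their own cultures by co-staining ADRP, LAMP-2 and Bodipy. Their first scoring attempt would be to count only structures with ADRP and without LAMP-2.

You are asking only whether the protein has been removed. That does not depend on which compartment holds the lipid, so LAMP-2 would add nothing to your validation.

Load, fix and stain both siRNA groups identically, and include a control without primary antibody to estimate background. Image at the same settings without saturating the bright rings, then compare background-subtracted ADRP intensity over whole cells. Report a clear drop as loss of ADRP protein, and carry on with the cytokine measurements.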